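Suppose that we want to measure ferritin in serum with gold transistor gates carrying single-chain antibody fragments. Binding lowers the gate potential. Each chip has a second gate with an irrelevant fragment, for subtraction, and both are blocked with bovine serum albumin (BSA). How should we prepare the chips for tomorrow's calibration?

The answer will be a difference, and either term can move it. Whenever a comparator reacts in its own way, its reaction is credited to the test. Mutant B cells, for instance, can look exceptionally vigorous because their normal neighbours divide less.

Here the comparator meets serum. BSA-blocked nanobody controls can rise in potential after touching proteins that rinse away, for unknown reasons and despite steady buffer blanks. If these fragments do likewise, ferritin will be overestimated.

Try the treatment that works for nanobodies: keep both gates overnight at 4 °C in 10 nM lysozyme in 1× PBS. Since this surface differs, expose treated and untreated spares to ferritin-free serum and all the standards. Adopt the treatment if it holds controls within blank variability while sensing gates still respond.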